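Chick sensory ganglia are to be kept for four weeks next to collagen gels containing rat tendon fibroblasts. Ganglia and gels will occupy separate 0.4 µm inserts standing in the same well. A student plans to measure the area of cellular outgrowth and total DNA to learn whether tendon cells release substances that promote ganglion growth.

**1. Which step matters most?**

Test each ganglion and its outgrowth for a rat-specific marker before interpreting area or DNA. Use tendon gel as the positive control and unexposed ganglia as the negative. Photograph specimens before rinsing, and retain their surface layers.

**2. Why are separate inserts insufficient?**

Fibroblasts can turn up next door within about three weeks and cover a specimen with cells and matrix resembling native outgrowth. This rests on thin evidence, and labs report mixed results, so check locally. Inspect floors, walls and ganglia weekly, and stain floors and both membrane faces for nuclei at harvest. Include empty neighboring inserts, remembering that clean ones cannot exclude attraction by ganglia.

**3. What can the student claim if growth improves?**

She should give the fraction of wells where rat cells crossed and compare effects with and without them. Verified separation supports soluble signaling, as does a benefit from filtered conditioned medium. Otherwise, she can say only that co-culture helped and contact was not ruled out.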